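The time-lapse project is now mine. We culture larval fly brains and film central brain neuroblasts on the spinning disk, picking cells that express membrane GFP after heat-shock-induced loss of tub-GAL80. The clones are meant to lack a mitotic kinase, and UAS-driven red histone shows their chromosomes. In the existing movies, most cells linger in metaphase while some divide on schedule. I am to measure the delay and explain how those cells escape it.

Before explaining escape, I need evidence that the punctual cells are mutant. These neuroblasts can stop expressing an intact GAL80 transgene and hand that state to their daughters, so a heterozygous lineage lights up. Such lineages could be something like a fifth of my clones, though insertions differ widely. The red histone is no help, because any UAS reporter comes on either way.

I will map each filmed cell, fix the brain afterward, and stain for the kinase in far red. A colleague who has not seen the movies will call genotypes. I will time all verified mutants, fast or slow, and report how many cells failed verification.

The old brains are gone, so those movies allow only an estimate. I will count neuroblast clones per lobe, empty lobes included, in matched unshocked larvae (b) and shocked larvae (m). With f ≈ b/m, the mutant mean duration is about (observed − f × control)/(1 − f). That assumes normal heterozygotes and background unaffected by induction, so I will bootstrap over brains and show it beside the raw mean as a sensitivity analysis.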